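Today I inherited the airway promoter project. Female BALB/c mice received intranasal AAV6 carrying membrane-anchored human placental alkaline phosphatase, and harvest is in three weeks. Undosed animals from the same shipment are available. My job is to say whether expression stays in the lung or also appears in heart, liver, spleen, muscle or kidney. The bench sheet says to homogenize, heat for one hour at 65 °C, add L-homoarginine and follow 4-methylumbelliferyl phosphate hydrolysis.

I cannot count everything that survives this protocol as reporter. Kidney can retain high endogenous phosphatase activity through both treatments, which would make a lung-restricted promoter seem to leak. The observations come from a few male C57BL/6 groups, with no enzyme identified, so I must establish the level in our BALB/c females.

First, and most importantly, I will give several spare mice intranasal vehicle now and process all their organs with the treated ones. Only kidneys without vector can show me the renal baseline. Buffer and other organs cannot.

Second, I will divide each organ at harvest, keeping portions for homogenates, nucleic acids and fixation. The fixed portions get histochemical staining, both whole and sectioned, with vehicle tissue and a known positive included.

Third, I will turn slopes into enzyme amounts with a placental phosphatase standard curve and normalize to protein. For each organ, net activity equals treated mean minus vehicle mean. I need its confidence interval too, since a large, variable baseline could hide weak expression.

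Fourth, I will read the kidney assay and stain together. Similarly high values in both groups with negative staining mean background, so I would remove kidney from the specificity comparison and give the reason. I will call expression only for an excess backed by staining or reporter mRNA. Signals in organs with low vehicle readings still count.

Fifth, if the controls fall through and kidney reads high, I will write, "Renal expression remains undetermined because this organ can contain endogenous heat-stable activity."

Sixth, I will test silent organs, especially liver, for vector genomes by qPCR. Genomes without expression favor promoter restriction. If nasal dosing never delivered genomes there, the promoter was not tested there.

Finally, my conclusion will cover only intranasal AAV6 at this dose, because another route could reveal expression elsewhere.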